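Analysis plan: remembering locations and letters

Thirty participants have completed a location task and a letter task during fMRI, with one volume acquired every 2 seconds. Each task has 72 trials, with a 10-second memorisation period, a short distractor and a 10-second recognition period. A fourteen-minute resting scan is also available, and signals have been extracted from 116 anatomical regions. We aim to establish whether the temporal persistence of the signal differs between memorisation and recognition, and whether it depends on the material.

Phase-specific Hurst exponents (H) will be estimated by detrended fluctuation analysis of joined segments. All cognitive contrasts will be made between equally segmented series. Joining brief task segments generally raises H above the intact-run value and removes much of the gap from rest once rest is also segmented. A contrast with the whole run would therefore mix processing with cognition.

1. For each region, task and phase, we will extract five volumes from every phase onset and concatenate them chronologically, giving 360 points.
2. Rest will be divided into five-volume segments, of which 72 will be joined in random order.
3. Each series will be demeaned and cumulatively summed. A quadratic will be removed within windows of length s, and the root-mean-square residual will define F(s).
4. F(s) will be averaged across sessions within region and condition. We will fit log F(s) = H log s + c over one range of small scales that is linear in every condition.
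5. Within each region, we will contrast the two phases, the two tasks within each phase, and each condition with segmented rest. These are the primary outcomes, since nearly equal brain-wide means can conceal substantial local effects.

For validation, permuting individual volumes should yield H near 0.5, whereas permuting whole segments may leave it high. The spectral exponent should approximate 2H − 1, although nonstationarity can disturb this agreement.

The rise has no established cause and may be absent in strongly engaged regions, so we will measure it directly. We will also run two unvalidated controls. Intact runs will be refitted over the same scales to assess the contribution of the fitting range, and rest will be cut on the task schedule to preserve order and gaps.

H will be reported as a comparative measure of short-scale structure that may include responses to the distractor. We will make no claim about long-range memory within a phase.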